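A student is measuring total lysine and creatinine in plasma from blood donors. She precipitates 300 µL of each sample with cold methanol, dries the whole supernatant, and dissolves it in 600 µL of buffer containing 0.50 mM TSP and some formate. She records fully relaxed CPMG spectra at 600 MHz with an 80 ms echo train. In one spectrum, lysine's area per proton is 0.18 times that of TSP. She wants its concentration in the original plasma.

**1. When do CPMG integrals seriously understate plasma metabolite totals?**

They do so when protein in the tube binds metabolites and their signal is filtered away. With fast exchange, the peaks also broaden. At these settings, one would then multiply by about 1 + 0.567 × the excess width in Hz, measured relative to a protein-free standard and adjusted for shimming with formate.

**2. Does that apply to her samples?**

It does not. Methanol precipitation released the reversibly bound metabolites and removed the protein before acquisition. There is no binding loss to restore, and TSP is a suitable reference because the albumin is gone. Ordinary integration is the right approach, and she needs no linewidth factor.

**3. What should she report for lysine?**

The tube contains 0.18 × 0.50 mM, or 90 µM. Material from 300 µL of plasma ended up in 600 µL, so the plasma concentration is twice that, or 180 µM. She can calculate creatinine the same way, with the usual checks on extraction recovery and instrument response.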